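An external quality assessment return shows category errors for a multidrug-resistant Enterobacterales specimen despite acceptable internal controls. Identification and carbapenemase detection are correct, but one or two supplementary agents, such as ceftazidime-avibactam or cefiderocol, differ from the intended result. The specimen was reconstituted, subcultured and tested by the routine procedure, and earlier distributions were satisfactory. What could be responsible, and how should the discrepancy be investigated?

The likeliest cause is an MIC near the breakpoint, combined with a method bias that very susceptible control strains don't reveal. Read the organiser's report first: if many users of your method also missed it, suspect the method or specimen. Otherwise, work through these:

1. Check transcription, breakpoint version and handling of any area of technical uncertainty. Confirm the ceftazidime-avibactam disc content, which is 10/4 µg for EUCAST and 30/20 µg for CLSI. A metallo-beta-lactamase producer should test resistant to it.
2. Repeat from the retained specimen with a fresh 0.5 McFarland suspension and a second reader, since heavy inocula and colonies within zones change categories.
3. Compare another lot or brand of discs and agar, to which cefiderocol is particularly sensitive. Include K. pneumoniae ATCC 700603, because E. coli 25922 cannot reveal degraded avibactam.
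4. If you reported false susceptibility, consider loss of a plasmid or resistant subpopulation. Test several colonies from the earliest culture, or request a fresh vial.
5. If it remains unresolved, obtain reference broth microdilution, using iron-depleted broth for cefiderocol. In metallo-beta-lactamase producers, cefiderocol discs can read falsely resistant even below the area of technical uncertainty, so confirm resistant as well as uncertain zones this way, in patient isolates too.

An MIC within one dilution of the intended result, straddling the breakpoint, is ordinary variation and can be documented as such. A larger, reproducible discrepancy warrants reviewing recent patient results and referring those agents until it is corrected.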